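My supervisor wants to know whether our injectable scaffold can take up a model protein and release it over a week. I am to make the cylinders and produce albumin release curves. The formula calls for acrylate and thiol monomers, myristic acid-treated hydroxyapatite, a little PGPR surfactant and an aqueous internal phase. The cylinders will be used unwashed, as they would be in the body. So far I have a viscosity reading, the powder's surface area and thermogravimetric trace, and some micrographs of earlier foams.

A release curve will only describe the scaffold's interior if albumin can get there. With closed pores I would mostly measure protein leaving the outer surface, and might blame the polymer for poor loading.

Particles alone tend to give closed pores, so I am relying on the PGPR, and its timing is my main decision. If I premix it with the powder, the emulsion may never hold. If I save it until all the water is in, this small amount may open nothing. I will add it with one water portion still to go, when the particles should be anchored and there is new interface yet to form.

First I will check the coating. Coverage is the mass fraction lost between 200 and 600 °C, divided by both the acid's molar mass and the specific surface area. I want 17–38 µmol/m², on sieved particles of about 50 nm, in monomers of about 6–7 cP.

Next I will spin the initiator and 8.5 wt% particles into the monomers for 2.5 minutes at 2,500 rpm. That is the centrifugal mixer's only job, because it may not emulsify the water. In another vial I will combine PGPR, at 2.5 wt% of monomer, with the same mass of thiol, deducted from the main batch.

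The aqueous phase will be 1% w/v calcium chloride, making up 68% of the volume, in three aliquots. I will hand-shake the first and then the second in 25-second bursts, add the PGPR solution, shake in the third, and cure.

The mechanism is unproven and other groups have had uneven results, so my pilot will include early and final addition at matching doses. I will look for windows by electron microscopy, check surface mineral with alizarin red, and test cells on unwashed pieces. The most open foam that the cells tolerate will go forward to albumin loading.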